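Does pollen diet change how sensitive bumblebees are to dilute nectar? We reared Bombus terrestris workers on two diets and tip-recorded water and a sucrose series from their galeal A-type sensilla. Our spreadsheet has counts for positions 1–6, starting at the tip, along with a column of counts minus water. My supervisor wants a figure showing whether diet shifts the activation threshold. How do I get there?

Each of your counts arises from sugar-driven firing plus water-driven firing, which spike sorting cannot pull apart. The water share is larger at positions 4–6 and shrinks as solute concentration rises. Your subtraction column therefore probably removes spikes that were no longer there, and an additive position term would do no better. This need not cancel between diets, since a difference in water firing could pass for a difference in sugar sensitivity.

Build the figure from positions 1–3 in every bee, leaving out 4–6 in both groups. Evidence for this division is sparse, so first confirm it using only your water counts.

Return to unsubtracted main-neuron counts from 0.1–1.1 seconds after contact. Fit `spikes ~ diet * factor(concentration) + (1|bee) + (1|bee:hair)`, adding a random effect for colony or rearing box as appropriate. Plot both curves, marking each diet's lowest concentration significantly above water after multiplicity correction and the step before it. Test the diet-by-concentration interaction too, because reaching significance at different steps does not itself establish a diet effect.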